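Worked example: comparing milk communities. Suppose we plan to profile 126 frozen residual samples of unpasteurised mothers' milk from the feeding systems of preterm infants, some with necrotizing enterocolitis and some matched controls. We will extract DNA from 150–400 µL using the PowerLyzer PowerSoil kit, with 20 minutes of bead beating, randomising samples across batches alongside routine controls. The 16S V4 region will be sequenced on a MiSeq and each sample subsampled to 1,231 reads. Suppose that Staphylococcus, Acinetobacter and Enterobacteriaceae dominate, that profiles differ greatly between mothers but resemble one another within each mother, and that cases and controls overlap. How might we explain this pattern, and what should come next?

I first wonder what the beads, buffers and columns add, since milk can be low in bacterial DNA and Acinetobacter is a familiar reagent contaminant. To explain this pattern, though, contamination would have to follow mothers across randomised batches. It should instead follow batches or make samples alike, so with unremarkable blanks I doubt it dominates. Freezing and long bead beating may shift proportions, but should do so similarly in both groups.

Pumps, containers and tubing also contribute bacteria, and milk warming in them allows growth. That could be substantial, and a mother's equipment could form part of her signature. I would therefore describe these communities as milk from the feeding system, which is the relevant exposure, without assigning them to the breast.

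My reading is that each mother supplies a fairly stable, individual community shaped by her skin, expressing routine and hospital surroundings, with no evident genus-level association with necrotizing enterocolitis. The 1,231 reads capture dominant taxa adequately but miss rare ones, and V4 cannot resolve strains. Next I would measure absolute load by qPCR, compare pre-onset samples with mother as the unit, and use culture and strain sequencing of paired milk and infant stool to examine transfer.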